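A marker is only known to be exclusive among the cells that somebody examined. Elsewhere it may pick out others too.

Today's reading gave me an example. Immunologists inject antibody against CD4 to remove helper T cells and learn whether they restrain a tumor. With one mouse myeloma, the antibody itself can slow growth, probably because the tumor also bears CD4. Protective cells then look useless, since everything the antibody does gets attributed to their removal.

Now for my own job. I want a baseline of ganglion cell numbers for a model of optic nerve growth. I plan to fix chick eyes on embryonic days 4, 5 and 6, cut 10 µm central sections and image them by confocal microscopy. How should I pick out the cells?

Whichever antibody I choose will define a cell type, just as anti-CD4 does, and immature neighbors may share its target. The traditional choices are neurofilament-M and RA4. In early chick retina, both transiently label precursors of every neuronal class. Those precursors are my myeloma, and I would be feeding the model cells that never send an axon down the nerve. Shape and vitreal position won't help, because amacrine and horizontal precursors migrate that way too.

So I'll stain for Islet1 (1:50) and Prox1 (1:5,000), and count Islet1-positive, Prox1-negative nuclei across the retinal thickness, which removes horizontal cells. The first cholinergic amacrine cells also pass that rule, so at day 6 I'll additionally exclude anything positive for choline acetyltransferase.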